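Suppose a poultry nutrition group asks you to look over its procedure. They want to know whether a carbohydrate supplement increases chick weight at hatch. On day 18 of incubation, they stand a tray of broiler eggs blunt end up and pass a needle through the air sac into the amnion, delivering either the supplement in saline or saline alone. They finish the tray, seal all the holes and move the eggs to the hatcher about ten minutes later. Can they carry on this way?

You would worry about that wait if they were putting DMSO into the air sac at around day 4. A tiny embryo then floats directly beneath the solvent, and experience suggests, without controlled confirmation, that minutes upright can kill it. That is when you seal each egg and lay it down at once.

But these are day 18 embryos receiving saline in the amnion. Each fills most of its egg, and there is no concentrated solvent lying above it. Working upright by the tray is ordinary practice here, so tell them to carry on.

They should candle and weigh the eggs, randomise live ones to both treatments within each tray, inject cleanly and avoid chilling. A little dye in some spare eggs will confirm that the needle reaches the amnion. At hatch, they should compare chick weights, allowing for starting egg weight and tray, and report the proportion hatched in each group. They have no reason to rush each egg onto its side.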